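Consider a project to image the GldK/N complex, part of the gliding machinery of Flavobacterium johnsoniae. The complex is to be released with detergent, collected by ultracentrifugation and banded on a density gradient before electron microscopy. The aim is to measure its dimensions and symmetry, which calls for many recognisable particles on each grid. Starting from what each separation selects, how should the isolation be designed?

GldK and GldN are relatives of PorK and PorN, whose isolation has a known difficulty. In a Porphyromonas gingivalis strain missing gingipains and anionic lipopolysaccharide, OmpA-like proteins swamp the rings under a protocol that applies lysozyme before lysis.

A pellet collects whatever sediments fast enough, and an equilibrium gradient groups whatever has similar density. Contaminants that accompany the target through both must therefore be shifted some other way. If a treatment frees them while sparing the complex, a second spin will separate the two.

This gives the sequence. Lyse in 1% dodecyl maltoside, clarify, and spin at 142,000 × g for 40 min. Resuspend in Tris with 1% of that detergent, 500 mM NaCl, 5 mM EDTA and protease inhibitors. Digest with 0.5 mg/mL lysozyme for 15 min at 37 °C, and spin again. With this sequence, the P. gingivalis rings dominate their gradient fraction.

Whether Flavobacterium benefits needs testing. If OmpA-like proteins crowd your preparation, treat an aliquot and run equal proportions of both pellets and the final supernatant, tracking GldK/N by immunoblot or mass spectrometry. Scale up for imaging if the contaminants become soluble and full-length GldK/N still pellets.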